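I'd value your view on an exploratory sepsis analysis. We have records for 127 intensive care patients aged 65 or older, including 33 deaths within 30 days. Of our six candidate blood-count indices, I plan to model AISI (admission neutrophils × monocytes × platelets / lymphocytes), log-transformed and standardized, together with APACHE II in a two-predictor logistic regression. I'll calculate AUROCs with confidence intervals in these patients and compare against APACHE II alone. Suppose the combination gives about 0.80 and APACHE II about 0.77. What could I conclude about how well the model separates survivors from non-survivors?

AUROC is the probability that a randomly chosen non-survivor receives a higher predicted risk than a randomly chosen survivor. Scoring a model on the patients used to fit it flatters that figure, by an amount that depends on its freedom to fit noise. Yours has two coefficients for 33 deaths, about 16 events each, so the optimism should be small, roughly 0.01 to 0.02. Choosing AISI as the best of six related indices would add a little, but would not change the overall reading.

You can conclude that the model separates the groups moderately well in this cohort, ranking about four in five such pairs correctly. The 95% confidence interval will be roughly 0.70 to 0.90.

APACHE II supplies most of that discrimination. A gain of 0.03 is modest, and with 33 deaths its paired confidence interval will probably include zero. Report both AUROCs and their difference, use a likelihood-ratio test for AISI's contribution, and describe the combination as showing useful discrimination, with any advantage over APACHE II still exploratory.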